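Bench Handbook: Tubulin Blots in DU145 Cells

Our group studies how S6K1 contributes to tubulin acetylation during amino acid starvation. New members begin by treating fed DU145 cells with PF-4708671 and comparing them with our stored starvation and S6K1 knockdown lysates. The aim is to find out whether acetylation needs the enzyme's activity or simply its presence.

1. Record each treatment's effect on S6K1 amount, activity, phosphorylation and location. Starvation and drug both silence the enzyme, but starvation lowers Thr389 phosphorylation and the drug raises it.
2. Predict less acetylation with drug, as with knockdown. Dephosphorylated, cytoplasmic S6K1 may be the useful form, so keeping the protein does not guarantee keeping its function.
3. Vary dose at three hours and time at 10 µM, with matched vehicle and freshly starved dishes. The prediction rests on a single line and needs checking in ours.
4. Blot phospho-Thr389, phospho-S6, acetylated tubulin and all three totals. Falling phospho-S6 confirms inhibition even while the Thr389 signal climbs.
5. Normalize acetylated to total tubulin, then divide by the vehicle value. This corrects for loading and gives the size of the change.
6. Compare with knockdown and re-expression to assess dependence on S6K1, allowing for S6K2 compensation.
7. Withhold claims about catalysis until you have tested kinase-dead and Thr389 variants and treated S6K1-deficient cells. Altered phosphorylation or another target could also explain a drop.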